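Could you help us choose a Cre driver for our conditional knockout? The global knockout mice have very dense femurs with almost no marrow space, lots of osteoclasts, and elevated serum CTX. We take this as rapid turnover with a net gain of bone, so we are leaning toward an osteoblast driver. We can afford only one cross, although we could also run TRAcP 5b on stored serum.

Test the osteoclasts before ordering, as with any such line. CTX can more than double while they scarcely resorb, and adjusting for TRAcP 5b may mislead because the deletion could also impair its secretion.

Since marrow is scarce, differentiate knockout and littermate splenocytes on bone slices, using about six mice each. Compare resorbed area per osteoclast. If cells form but the knockout/control confidence interval lies below a predefined margin, choose an osteoclast driver. Favor osteoblasts only if it lies above and calcein labeling shows increased formation. If it straddles the margin, add mice.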